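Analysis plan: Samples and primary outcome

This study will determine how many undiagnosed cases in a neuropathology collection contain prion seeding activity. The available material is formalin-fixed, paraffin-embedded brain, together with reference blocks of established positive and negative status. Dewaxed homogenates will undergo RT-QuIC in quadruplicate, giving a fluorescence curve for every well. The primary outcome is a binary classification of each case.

Reactivity at 10⁻² or 10⁻³ alone will not establish positivity. Spurious signal, although laboratory-dependent, is a greater concern there than inhibition.

Separate new blades will be used to deface and to sample every block. Reactive negatives and doubtful cases will be recut accordingly and retested, since microtome contamination can recur whereas sporadic reactions may not.

Only then will we lock one classification dilution, selected by titration for best separation of reference positives, including weak ones, from dozens of identically processed negatives. Evaluation will begin at 10⁻⁴ tissue (1:1,000 of 10% homogenate).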